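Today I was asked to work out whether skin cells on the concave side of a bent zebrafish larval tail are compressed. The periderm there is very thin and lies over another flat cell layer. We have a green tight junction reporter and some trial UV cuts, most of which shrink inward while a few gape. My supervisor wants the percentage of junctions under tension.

I cannot simply count the gaping cuts, because nuclei from either layer could lie within the laser's reach. In fly amnioserosa, nuclear hits tend to accompany outward movement that resembles tension. Whether fish behave likewise is something I must test with shots on and off nuclei.

I will label both layers' nuclei red, gauge the damage zone in trial shots, and check a stack before each cut to keep that zone free of nuclei. A second stack, scored blind to motion, will identify hits to report separately. Only gaping with nuclei unharmed will count as possible tension.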